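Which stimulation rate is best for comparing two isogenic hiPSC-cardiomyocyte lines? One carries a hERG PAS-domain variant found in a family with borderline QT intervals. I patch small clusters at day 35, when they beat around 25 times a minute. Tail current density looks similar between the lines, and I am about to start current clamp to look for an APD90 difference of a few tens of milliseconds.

Record spontaneous beating first, then pace at 1 Hz and below, and prespecify APD90 in both modes with correction for two tests.

Equal current density does not exclude faster deactivation, which can make natural beats start more depolarised. Stimulated beats begin before that develops, probably explaining why an APD difference sometimes disappears under pacing.

Take 1–2 minutes at zero holding current. Next deliver 3 ms pulses at 1.2–1.3 times threshold, allowing a minute at 1 Hz before stepping down towards the intrinsic rate. Leave 2–4 Hz until last and state how many clusters follow, since those rates preferentially lose long action potentials.

Analyse ten or more consecutive stable beats per condition. Include take-off potential, upstroke velocity and APD20, because maximum diastolic potential may show nothing. Prolongation confined to spontaneous beats is unlikely to reflect rate if the variant beats equally fast or faster. If it is slower, match cycle lengths.

Few lines have been examined this way, so corroborate your finding with deactivation kinetics or monolayer field potentials at 0.8 Hz.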